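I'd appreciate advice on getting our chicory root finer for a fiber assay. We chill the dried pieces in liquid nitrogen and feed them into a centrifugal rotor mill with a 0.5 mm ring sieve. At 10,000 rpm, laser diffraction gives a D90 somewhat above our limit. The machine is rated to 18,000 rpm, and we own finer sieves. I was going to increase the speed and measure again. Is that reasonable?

Yes, go ahead and increase it. The case for trying a slower setting arises in cryogenic mills where a magnetic field throws a free impactor from end to end. There, the highest rate can produce coarser material, perhaps because the field switches before the travel is complete. Your root passes through a spinning rotor and a sieve, so there is no stroke to interrupt. Higher tip speed normally means stronger impact and shear, and a finer product.

Run a fresh portion at a higher speed, staying within the limits for your rotor and sieve. Chill it thoroughly and feed it slowly so that it stays brittle and does not clog the openings. Let the collected powder warm up protected from room moisture, allowing any remaining nitrogen to escape, and then measure D90 with the same dispersion settings as before.

If it is still over your limit, fit the next finer sieve, since aperture largely controls the coarse end of the distribution. Once a second batch also passes, record the speed, sieve and feed rate as your routine procedure.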